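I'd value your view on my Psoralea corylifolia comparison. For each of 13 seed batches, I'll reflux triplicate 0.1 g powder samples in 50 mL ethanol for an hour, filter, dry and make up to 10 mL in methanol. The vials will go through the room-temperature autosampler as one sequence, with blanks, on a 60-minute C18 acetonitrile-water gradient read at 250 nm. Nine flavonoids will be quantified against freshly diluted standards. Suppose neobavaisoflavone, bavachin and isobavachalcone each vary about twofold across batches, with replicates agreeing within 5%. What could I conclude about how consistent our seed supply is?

Thirty-nine extracts at an hour each, plus standards and blanks, will keep the last vials waiting for roughly two days. Change during that wait could resemble batch variation, and triplicates injected consecutively would still agree. The most plausible reaction is cyclisation of isobavachalcone to its flavanone, but this is slow in near-neutral methanol at room temperature. Bavachin and especially the isoflavone neobavaisoflavone should also be reasonably stable. Explaining the spread would require losing about half of all three, or evaporating half the solvent from capped vials, and neither is likely. Reinjecting the first extract at the end would document any small drift.

Incomplete extraction is also an unlikely explanation. An hour of reflux with 500 mL of ethanol per gram of powder is generous for these compounds, and recovery should not differ twofold between similarly ground batches.

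The reasonable conclusion is that the supply really does vary about twofold in these three flavonoids, far beyond the 5% replicate spread. Equal seed weights will not deliver equal amounts, so batch testing or blending is warranted where their content matters. The comparison would not identify the cause of the variation or establish the consistency of unmeasured constituents such as psoralen and bakuchiol.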